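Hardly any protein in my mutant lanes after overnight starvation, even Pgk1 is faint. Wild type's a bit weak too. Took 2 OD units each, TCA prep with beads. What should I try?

My best bet is that the mutant is dying and leaking protein during starvation, on top of poor extraction from tough starved cells, which would explain the weak wild type. Autophagy mutants survive starvation poorly, and dead cells still count toward OD.

To tell these apart, prep both strains at 0 hours, 4 hours and overnight, stain some cells with methylene blue, and check the membrane with Ponceau. If the mutant is mostly blue overnight, use 4 to 6 hours, since loading more dead cells won't give a meaningful result.

If the cells are alive but only starved lanes are weak, improve breakage and recovery. Add TCA straight to the culture to 10% before spinning, as starved cells can pellet loosely. Beat for five 1 minute bursts with ice between, and check breakage under the microscope. Rinse the beads and pool the rinse, keeping the precipitate, because that's where the protein is.

If even time zero is weak, suspect the pellet isn't dissolving. Wash with cold acetone, dry only briefly, and resuspend thoroughly in 50 to 100 µl of sample buffer. If it turns yellow, add 1 M Tris base a microliter at a time until blue, then heat.

Failing that, take 5 OD units and try 0.1 M NaOH for 5 minutes, then pellet and boil in sample buffer.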